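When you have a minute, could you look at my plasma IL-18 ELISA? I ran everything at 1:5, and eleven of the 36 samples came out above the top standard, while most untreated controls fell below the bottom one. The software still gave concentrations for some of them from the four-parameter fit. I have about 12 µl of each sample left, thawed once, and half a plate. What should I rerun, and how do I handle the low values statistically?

Rerun the eleven high samples at 1:25 and discard their extrapolated values, since a four-parameter fit is unreliable beyond the standards. Mixing 10 µl plasma with 240 µl diluent gives duplicate 100 µl wells. Use 1:50 for any that saturated the reader.

Those take 22 wells, and a duplicate seven-point curve with blanks takes 16. Spend the last ten on five previously in-range samples, high enough to read at 1:25, to check agreement across plate, dilution and the extra thaw. Within about 20% is fine. If they shift consistently, report that and check whether adjusting for it changes your conclusion. Thaw on ice and spin before pipetting.

I wouldn't rerun the controls. Low IL-18 is expected, and 12 µl won't fill a well at a usefully lower dilution. Report them as below the quantification limit, which is five times your lowest reliable standard, and plot them as open symbols at that line, giving the number per group.

For analysis, give everything below the limit the same value and use Mann-Whitney, or Kruskal-Wallis with Dunn's test, so they count as tied lowest ranks. Don't drop them or run a t-test on substituted values. Tobit regression on log concentrations is an option if you need covariates, but with most controls unquantifiable, report medians and give any fold change as a lower bound.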